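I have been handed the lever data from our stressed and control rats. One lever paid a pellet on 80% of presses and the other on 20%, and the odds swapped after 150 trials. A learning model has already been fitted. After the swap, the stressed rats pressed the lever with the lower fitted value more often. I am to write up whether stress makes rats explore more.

Which lever is the lower-valued one, though? After the swap it is usually the old favourite, so stronger habit would raise this score with no extra exploration. I could keep only trials after the values cross, but habit can outlast value relearning by dozens of trials, so that fixes nothing.

I will score old-lever and new-lever choices separately, each over the trials where that lever was valued lower, and also score the plateau before the swap. General randomness should raise both phases. An excess confined to the old lever afterwards suggests habit or slow relearning.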